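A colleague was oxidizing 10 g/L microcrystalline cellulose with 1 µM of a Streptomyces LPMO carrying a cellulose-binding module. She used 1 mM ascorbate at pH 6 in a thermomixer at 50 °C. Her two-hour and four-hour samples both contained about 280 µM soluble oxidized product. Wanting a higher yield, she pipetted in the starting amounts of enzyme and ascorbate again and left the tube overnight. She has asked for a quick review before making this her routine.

Topping up both ingredients is the customary move, but it assumes that an afternoon of warm shaking has destroyed the ascorbate. The enzyme can give out first, leaving enough reductant and cellulose for a new dose to work. In that case, another 1 mM ascorbate can cost yield, probably by producing more hydrogen peroxide than the fresh LPMO can safely use. Her single tube cannot reveal that loss, because any increase will look like success.

Her two matching readings already establish a plateau. Next she should divide 280 µM product by 1,000 µM ascorbate, giving 0.28. With each cut costing about one ascorbate, that is well short of demonstrating exhaustion. Side reactions and oxidized sites on the solid account for some more, although an enzyme with a binding module may release most of its products at this loading.

I would have her prepare another batch and distribute it, well suspended, among five tubes at four hours. The most important receives only 1 µM fresh copper-loaded LPMO. The second gets that enzyme plus 1 mM ascorbate, the third just the ascorbate, and the fourth ascorbate plus another 10 g/L cellulose. The fifth stays untouched.

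About 20 hours later, she should filter each, treat the soluble fraction with endoglucanase, and measure oxidized dimers and trimers by chromatography. Each gain is the dilution-corrected concentration minus that of the untouched tube.

If the first tube resumes while the third and fourth stay flat, the enzyme had been inactivated. Her routine should then be enzyme alone, unless the second tube outperforms the first. She will need to check again before later additions as the reductant runs down.

The mechanism is unconfirmed and few LPMOs have been examined, so only her own tubes can tell her how much the extra ascorbate matters.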